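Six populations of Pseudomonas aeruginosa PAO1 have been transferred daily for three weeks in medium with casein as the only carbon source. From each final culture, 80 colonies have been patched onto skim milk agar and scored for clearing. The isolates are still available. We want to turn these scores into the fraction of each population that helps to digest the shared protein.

Casein feeds cells through two secreted enzymes, LasB and the aminopeptidase PaAP, but halos mainly report LasB. PaAP requires RpoS, so rpoS mutants clear milk while exploiting their neighbors. Halo counts therefore include cheaters, potentially a quarter of the population.

These mutants also fail to use N-acetyl-L-glutamate (NAG) as their sole nitrogen source. Patch everything onto ammonium-free M9 agar with 0.5% NAG and 0.5% sodium pyruvate for 24 hours at 37°C. Then:

Candidate cooperator fraction = isolates positive on both plates / isolates tested.

Because NAG is a proxy, verify both positives and negatives by casein growth, competition and sequencing.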